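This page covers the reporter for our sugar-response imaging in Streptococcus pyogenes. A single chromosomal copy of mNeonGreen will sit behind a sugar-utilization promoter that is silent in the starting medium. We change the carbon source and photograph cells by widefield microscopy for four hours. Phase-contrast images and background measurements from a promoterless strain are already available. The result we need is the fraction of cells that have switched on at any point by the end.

1. Use ordinary untagged mNeonGreen, because accumulated protein records activation. Tag choice becomes a problem when imaging shutdown: stable protein lingers, the usual ASV degradation tag leaves these cells almost invisible, and the milder LDD tag is preferable. This assay asks only whether cells ever switched on, so degradation would just discard useful signal.
2. Photograph cells before the medium change to confirm that they start dark.
3. Keep exposures identical throughout so that intensities are comparable.
4. Count cells clearly above promoterless background, allowing time for the fluorophore to mature.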